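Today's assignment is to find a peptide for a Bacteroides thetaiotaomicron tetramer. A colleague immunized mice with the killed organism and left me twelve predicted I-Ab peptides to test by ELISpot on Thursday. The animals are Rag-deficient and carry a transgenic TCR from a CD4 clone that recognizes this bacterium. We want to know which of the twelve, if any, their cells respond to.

Will there be enough responders per well to see anything? In ordinary mice, whole bacteria probably spread the response across so many specificities that a real epitope can disappear into background. That is when I would prime with peptides and save the bacteria for recall.

These mice have one transgenic receptor and cannot rearrange others. Essentially every CD4 cell sees the same epitope, so there is no division of the response to worry about. The receptor is also already known to recognize the organism. Recalling with peptides from the existing immunization is the right experiment.

On Thursday I'll purify CD4 cells, add irradiated naive splenocytes and test each peptide at 25 µg/mL. I'll plate several dilutions of T cells, since crowded spots are the likelier difficulty. Medium and irrelevant peptide will be my negatives, with ConA and killed bacteria as positives.

A peptide that reproducibly raises IFN-γ above the negatives goes forward for a tetramer, which I can check on these same transgenic cells. If only the positives respond, I'll widen the candidate list.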